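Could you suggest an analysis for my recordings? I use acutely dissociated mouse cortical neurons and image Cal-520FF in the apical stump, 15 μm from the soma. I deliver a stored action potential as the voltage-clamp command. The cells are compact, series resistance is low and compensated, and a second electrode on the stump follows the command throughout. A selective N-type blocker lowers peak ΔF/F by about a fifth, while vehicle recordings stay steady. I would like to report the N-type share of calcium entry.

A hasty percentage would misassign calcium if the drug also reshaped the spike, as can happen in freely firing cells. In proximal apical dendrites of mouse layer-5 pyramidal neurons, ML218 plus NNC 55-0396 shrinks the spike, probably exaggerating T-type influx. N-type block there removes BK potassium channel activation, widening the spike and raising calcium. Such experiments need local voltage measurements for each blocker, and a retest with BK already blocked if coupling appears.

Your stump, however, follows the same command before and after the drug, so ordinary subtraction is right.

1. Subtract background and average peak ΔF/F across trials in each condition.
2. Calculate 1 − drug/control for each cell.
3. Report the mean and confidence interval alongside the vehicle values.

With selective block and stable recordings, you can say that N-type channels supply about a fifth of the calcium entry evoked by this waveform at this site. Findings on spike reshaping vary among labs and preparations, so check the local spike yourself if you later let the cells fire freely.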